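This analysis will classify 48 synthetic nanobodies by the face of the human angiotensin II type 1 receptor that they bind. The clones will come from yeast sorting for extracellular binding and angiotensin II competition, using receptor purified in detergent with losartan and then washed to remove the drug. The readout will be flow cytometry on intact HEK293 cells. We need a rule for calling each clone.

Before any call, each clone will be stained at 250 nM with no ligand, losartan itself, candesartan, telmisartan and angiotensin II, alongside ligand-matched, receptor-negative cells. Ligand will remain in the washes. Such clones can require a particular antagonist to bind the extracellular face, even one never used in purification or selection, so a blank drug-free stain cannot identify an intracellular binder. Including antagonists can roughly triple the binders detected. Specific signal in any condition will be called extracellular and titrated with and without ligand. All other clones will remain unassigned.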